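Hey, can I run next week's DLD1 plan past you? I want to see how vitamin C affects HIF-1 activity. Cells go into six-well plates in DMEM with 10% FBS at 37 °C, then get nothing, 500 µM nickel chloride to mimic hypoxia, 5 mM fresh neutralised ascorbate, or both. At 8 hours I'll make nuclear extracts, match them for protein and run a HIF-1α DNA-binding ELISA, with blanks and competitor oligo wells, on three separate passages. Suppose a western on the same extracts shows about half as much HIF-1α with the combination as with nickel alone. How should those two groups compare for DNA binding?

I'm thinking first about what the ELISA measures: HIF-1α that binds an immobilised response element together with HIF-1β. With protein-matched extracts, that should follow nuclear HIF-1α abundance unless treatment changes the fraction able to bind. Ascorbate supports the prolyl hydroxylases that nickel impairs, so a fall in protein makes sense. It also supports FIH, but that modification affects coactivator recruitment and should leave DNA binding alone.

Could peroxide from 5 mM ascorbate in DMEM break the link? It could stress DLD1 cells and contribute to the protein loss, but the western already captures that loss. To change the comparison much, oxidation would have to disable the remaining HIF-1 and persist through washing, extraction and binding buffers that normally contain reducing agent. I think that is unlikely to dominate, though these measurements alone wouldn't establish why the protein fell.

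I'd expect the combination to give clearly less DNA binding than nickel alone, roughly half the specific signal after background subtraction, provided both assays are in their linear ranges. Competitor oligo should suppress the signal in both groups. That would indicate less nuclear HIF-1 available to bind, with similar binding per molecule.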